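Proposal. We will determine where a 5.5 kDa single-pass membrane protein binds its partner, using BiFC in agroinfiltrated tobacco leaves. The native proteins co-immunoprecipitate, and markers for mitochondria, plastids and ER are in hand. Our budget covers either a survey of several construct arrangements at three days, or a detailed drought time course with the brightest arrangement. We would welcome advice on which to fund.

Review. Panels usually ask whether a BiFC interaction is real, but the native co-immunoprecipitation gives you independent support.

My concern is letting one modified molecule speak for the original when the modification is the larger part. Extra mass can shut off a function before the experiment even begins. A bulky degradation tag on a Toxoplasma kinase impairs the parasite's gliding, probably through size, so that destroying the kinase does no further harm to gliding and it appears unnecessary.

Your brightest arrangement could similarly be excluded from one organelle from the outset. Every time point would inherit the omission, and you would miss any drought response there.

Fund the survey. Reciprocal pairings can each give good fluorescence with different distributions, probably because fragments obstruct targeting, and neither brightness nor tag size identifies the faithful one. Cross both with all three markers, and tag each end of the small protein in turn. Titrate from OD600 0.1 per strain, since dose can add compartments. Where arrangements disagree, report them all.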